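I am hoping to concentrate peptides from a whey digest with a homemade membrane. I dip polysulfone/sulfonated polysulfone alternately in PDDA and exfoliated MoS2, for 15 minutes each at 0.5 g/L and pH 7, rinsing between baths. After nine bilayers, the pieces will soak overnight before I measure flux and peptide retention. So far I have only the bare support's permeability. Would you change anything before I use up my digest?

Add 10 minutes at 60 °C between the final rinse and the soak. Left continuously wet, the coating may lift off, and escaping peptides would wrongly suggest that its channels are too wide. Stop before the support dries out, or its pores will collapse.

With free PDDA, budget for losing somewhat under half your permeability. Switching to PDDA-functionalized reduced graphene oxide, sized to match the MoS2, roughly halves that penalty. Evidence for improved adhesion is limited, so soak treated and untreated scraps and check for shed film before committing your digest.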